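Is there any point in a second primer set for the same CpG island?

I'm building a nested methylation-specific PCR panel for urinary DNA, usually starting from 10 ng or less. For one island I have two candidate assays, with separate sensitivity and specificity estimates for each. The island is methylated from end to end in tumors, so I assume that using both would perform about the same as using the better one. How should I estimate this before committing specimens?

Plan to run both, and forecast their yield as a little below that of two independent tests. Uniform methylation in the tumor doesn't put both templates in your tube. Ten nanograms contains about 3,000 copies of a locus before conversion losses and aliquoting, and few come from tumor. Fragmentation unlinks the regions, while bisulfite makes each strand a separate target. The assays therefore often catch different people. Nesting cannot amplify a missing molecule, and a prior rectal exam doesn't abolish dropout.

1. For assays detecting a and b of N cases, calculate the independent total, U = a + b − ab/N.

2. Let M be the larger count and forecast M + k(U − M). Start with k = 0.7 to reflect shared shedding. If a and b were 50 and 40 out of 100, U would be 70 and your forecast 64.

3. Do the same for controls. False-positive counts of 10 and 8 per 100 would become about 15.

4. Use short amplicons in separate parts of the island, on opposite strands if possible. Run both on everything, accept either as positive, and enter only the stronger signal in your panel score, so the island counts once.

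5. Pilot on patient urine, since cell line DNA lacks its fragmentation. With C cases positive by either assay, estimate k = (C − M)/(U − M), and bootstrap patients for an interval.

6. Retain the second assay if the extra cancers justify the extra false positives, then recheck your panel cutoff against the specificity you need.

Support for 0.7 is limited, and your pair could be anywhere from mostly redundant to effectively independent. Expect less gain if tumor DNA is plentiful or one assay already finds nearly every methylated tumor. Patchy methylation, strand effects and assay error may also contribute. If repeating one assay on a fresh aliquot adds as many cases, sampling is the likely explanation.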